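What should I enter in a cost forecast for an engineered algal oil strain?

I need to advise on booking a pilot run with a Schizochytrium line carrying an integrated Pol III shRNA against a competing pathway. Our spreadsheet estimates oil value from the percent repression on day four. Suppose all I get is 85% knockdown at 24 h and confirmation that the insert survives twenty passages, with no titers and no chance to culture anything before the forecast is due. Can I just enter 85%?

Use 85% as one scenario. Silencing from this kind of insert can decline within a single Schizochytrium run, so a first-day figure may flatter day four. Surviving twenty passages shows that the insert is inherited, which doesn't settle how well it works in an old culture.

The size of the decline isn't established, and your target might show none. Run the spreadsheet from 85% downward and find the repression at which the project breaks even. Present that range as a set of assumptions. You may hear that adding an RNA-dependent RNA polymerase can improve late reporter knockdown by about a fifth, but don't borrow that as a discount. What an added enzyme gains needn't match what is lost over time.

Then request RT-qPCR at 24, 60 and 96 h under production conditions, ideally on three independent transformants. Each time point needs an equally old control without shRNA and a reference gene unaffected by growth phase.

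If the pilot pays across the whole range, recommend it. Otherwise, make the booking conditional on the 96 h value clearing your break-even point.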